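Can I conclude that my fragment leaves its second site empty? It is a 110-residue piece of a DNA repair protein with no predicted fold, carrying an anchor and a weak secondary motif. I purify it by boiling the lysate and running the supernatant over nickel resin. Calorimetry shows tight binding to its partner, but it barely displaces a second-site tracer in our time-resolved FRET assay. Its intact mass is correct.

That conclusion could mistake boiling damage for biology. Even without a predicted fold, local structure may align the motifs, and cooling may not restore it. The anchor would still bind tightly in the calorimeter.

Make a small batch by cold lysozyme lysis, avoiding heat, urea and guanidine throughout. Titrate both batches against your tracer and compare their competition constants with their calorimetric dissociation constants. If native purification improves competition far more than overall binding, abandon boiling. This effect is known from only one protein pair, so let that check decide.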